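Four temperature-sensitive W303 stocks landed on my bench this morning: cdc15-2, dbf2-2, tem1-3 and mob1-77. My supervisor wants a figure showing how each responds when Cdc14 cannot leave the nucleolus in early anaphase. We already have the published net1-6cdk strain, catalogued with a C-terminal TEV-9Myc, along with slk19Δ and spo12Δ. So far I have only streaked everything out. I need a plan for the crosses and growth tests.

The decision that governs the whole figure is which NET1 allele goes in. With TEV-9Myc, net1-6cdk reportedly makes cdc15-2 and dbf2-2 sicker. Without it, the allele suppresses all four of my mutants. A matched tagged wild type would miss anything that needs tag and substitutions together, so construction comes first.

1. I will amplify the substituted region from the published strain, excluding the tag.
2. I will insert a counterselectable cassette into our wild-type NET1 and replace it with that fragment, leaving no scar. I will use a diploid because disrupting NET1 impairs growth, then sporulate it.
3. I will sequence the complete gene to confirm every substitution and the native stop, since partial transfer is possible.
4. I will cross to each stock, germinate at 23°C, and track the unmarked allele by PCR or sequencing. W303 can harbor a dominant mob1-77 suppressor, so the single mutants must prove still temperature-sensitive.
5. I will spot tenfold series of several independent doubles alongside single-mutant siblings, at temperatures on both sides of each growth limit. The two deletions can serve as enhancement controls, but cannot replace net1-6cdk because they may act outside FEAR.
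6. I will verify that Cdc14 stays nucleolar as spindles start to elongate in the rebuilt strain.
7. I will follow synchronized cells at 25°C, since colonies cannot report exit timing. Release should be roughly 10–12 minutes late, with spindle breakdown, resequestration and separation essentially on schedule.

Evidence for the tag effect is limited to this allele, is partly unpublished, and lacks a reported tagged wild-type comparison. To resolve a conflict with earlier work, I would compare both NET1 alleles with and without the tag. If I see suppression, my legend will not claim that FEAR inhibits the exit network, because the substitutions could have other effects.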